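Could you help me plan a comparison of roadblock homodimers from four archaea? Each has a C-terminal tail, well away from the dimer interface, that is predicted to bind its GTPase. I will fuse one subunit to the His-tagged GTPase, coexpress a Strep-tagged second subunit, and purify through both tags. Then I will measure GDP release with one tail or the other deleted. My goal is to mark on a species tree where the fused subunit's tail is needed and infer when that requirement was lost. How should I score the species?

A tree scored from release alone could show a loss of tail function that never happened. In Myxococcus xanthus MglA–MglB, removing the fused subunit's GTPase-binding tail makes the purified complex partly come apart, giving free full-length dimers and assemblies of about double the intended mass. GDP release stays close to that of the tethered wild type, although other activities are clearly impaired. The liberated dimers might lend their tails to the truncated complexes, or the full-length subunit still within a complex might fill in. Your archaeal proteins could be vulnerable too, and the tags only tell you what was together on the columns.

1. For each species, make the tethered wild type, each single deletion and the double deletion, with untethered controls.

2. Follow Ni-NTA with a 5 ml StrepTrap column. Elute twice with 5 ml of 2.5 mM desthiobiotin and run both fractions on a gel. More Strep-tagged subunit in a mutant's second fraction than in the wild type's is an early sign of trouble.

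3. Incubate every construct in assay buffer, at the concentration and temperature you will use, for the full assay time, and then gel-filter it. This step decides what can go on the tree, so do it for all mutants even when their parent is stable.

4. Identify each peak by multiangle light scattering or by its subunit ratio on a gel. About 110 μl at 5 mg/ml on Superdex 200 suits light scattering of the stock, but you must also examine the sample held at assay concentration. Do not go by position, since free MglB dimer and the intact Myxococcus complex elute together.

5. Measure GTP hydrolysis, GDP association and GMPPNP exchange as well as release, always against the same species' tethered wild type.

Score a tail as unnecessary only where its deletion construct stays whole and keeps its activities. Where the construct breaks up, report mixture rates and enter that species as unscored in the ancestral reconstruction.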